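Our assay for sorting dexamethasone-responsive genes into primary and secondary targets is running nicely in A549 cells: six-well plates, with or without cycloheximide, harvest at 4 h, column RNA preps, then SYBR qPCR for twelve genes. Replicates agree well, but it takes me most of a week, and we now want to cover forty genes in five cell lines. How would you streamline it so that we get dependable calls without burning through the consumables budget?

I'd move to 96-well cultures, make cDNA directly from lysates, and run small qPCRs in 384-well plates. That removes the column preps and most of the handling.

1. Keep four conditions: vehicle, dexamethasone, cycloheximide and both. Seed roughly 10,000 to 20,000 cells per well. Keep your 4 h harvest and add one at 1 to 2 h, because cycloheximide can let RNA build up until a partly secondary gene looks primary. Five lines with three independent experiments gives 120 samples.
2. Pilot each line first. Start with 100 nM dexamethasone and 10 µg/ml cycloheximide added 30 minutes earlier, confirm the block by puromycin labelling, and check FKBP5 or TSC22D3 induction, since receptor levels vary.
3. Use a direct lysis reagent with DNase, and make one cDNA batch per sample. Compare it against your column preps on the existing twelve genes before committing. Run both times, since this catch-up may or may not matter with dexamethasone.
4. Screen all forty genes with vehicle and dexamethasone first, then run the cycloheximide samples only for genes that respond in that line. Collect all four conditions together and freeze the lysates. Assay the early set only for genes that look primary at 4 h.
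5. Run 5 µl reactions from premade primer plates, keeping each gene's four conditions on one plate. With your reproducibility, drop technical replicates before biological ones. Use two or three reference genes that hold steady in cycloheximide.
6. Compare both drugs against cycloheximide alone, and set the rules beforehand. For example, among genes changing at least twofold, call those retaining over 80% of the linear response from its onset primary, those below 20% secondary, and the rest unresolved. Early inhibition suggests a secondary component even if it disappears by 4 h. Flag genes that cycloheximide alone shifts strongly.

The full 4 h set is about 2,600 reactions without technical replicates, or seven plates before controls and early samples, so get a quote for early-barcoded 3′ RNA-seq too. It is the better choice if the gene list will grow or you lack a 384-well machine, though weakly expressed genes may still need qPCR. If direct lysis loses those genes, use magnetic bead RNA preps in plates.

For unresolved calls, intronic qPCR on DNase-treated RNA at 30 to 60 minutes shows whether transcription responds early, without needing cycloheximide.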